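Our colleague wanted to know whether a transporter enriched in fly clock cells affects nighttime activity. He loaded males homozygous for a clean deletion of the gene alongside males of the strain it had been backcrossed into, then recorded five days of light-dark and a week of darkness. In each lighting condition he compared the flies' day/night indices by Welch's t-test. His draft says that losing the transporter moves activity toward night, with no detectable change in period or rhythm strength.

Review: A day/night shift with an intact clock deserves a second look when it comes from tim-Gal4 overexpression. In that setting, making an unrelated protein can produce the same behavior, and driver-only and UAS-only flies will miss it. I would then ask for a direct comparison with driven lacZ and luciferase.

His flies carry a deletion, however, and nothing is being driven. Reporter crosses would control for a burden that neither group bears. The backcross strain, recorded at the same time, is the appropriate reference.

His analysis also suits the question. Each fly contributes one value of (D − N)/(D + N) per lighting condition, with D and N being its mean activity by day and by night, and Welch's test compares the two genotypes. For the figure, he should plot the individual values, give the difference with its confidence interval, and show D and N separately so that readers can see which changed.

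No additional crosses are needed for this comparison. He can go ahead and report it as a loss-of-function phenotype.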